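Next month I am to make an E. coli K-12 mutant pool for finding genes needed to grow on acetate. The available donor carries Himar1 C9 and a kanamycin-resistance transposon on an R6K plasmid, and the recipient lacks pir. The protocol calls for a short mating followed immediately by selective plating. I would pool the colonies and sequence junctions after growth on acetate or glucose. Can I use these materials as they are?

An insertion library contains only lineages that survive for as long as they carry the transposase. That matters when C9 and its transposon are maintained on a replicating plasmid. Transformants of one or more Chlamydia trachomatis strains die out during selected passage that way, while those with the less active E137K persist.

My recipient has no pir, so the R6K plasmid cannot replicate in it. I'm also plating straight after mating. Recipients never go through an expansion while maintaining the vector, and the enzyme has only a short window to act. High activity is what I want.

I'll mate the strains, plate on kanamycin with counterselection against the donor, and include donor-only and recipient-only plates. I'll test some colonies for absence of the backbone and use a small first mating to estimate how many plates I need. Then I'll pool, freeze, and compare replicate acetate and glucose cultures after matched numbers of doublings. I'm keeping the C9 donor and following the protocol as written.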